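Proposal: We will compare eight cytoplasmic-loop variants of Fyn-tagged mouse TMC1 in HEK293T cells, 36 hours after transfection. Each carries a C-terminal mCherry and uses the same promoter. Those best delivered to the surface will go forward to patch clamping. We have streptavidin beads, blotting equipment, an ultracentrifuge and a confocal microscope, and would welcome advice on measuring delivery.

Review: The beads suggest surface biotinylation, which would infer each protein's amount from a few attachment points. Whenever such points are tucked away, material that is present goes uncounted. Protein assemblies that survive detergent do this on Western blots, concealing attached SUMO from antibodies until the subunits are separated.

Your attachment points would be extracellular lysines. In models of mouse TMC1, six lie against the membrane and the seventh is held in a salt bridge. Delivery would be understated, and you might abandon your most useful variants.

Those positions are probably why Fyn-tagged mouse TMC1 biotinylates poorly even when it is at the surface. Good labelling of human TMC1 or mouse TMC2 doesn't carry over, so I would use the microscope. Coexpress EGFP-CAAX, include surface-targeted and ER-retained parents, and select cells blind under fixed settings. For each cell, calculate the thresholded Manders coefficient: marker intensity where both channels exceed threshold, divided by all above-threshold marker intensity. Compare means across independent transfections, treating close values as ties. Then confirm the leaders in isolated plasma membranes, normalising to Na/K-ATPase and probing for ER contamination.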